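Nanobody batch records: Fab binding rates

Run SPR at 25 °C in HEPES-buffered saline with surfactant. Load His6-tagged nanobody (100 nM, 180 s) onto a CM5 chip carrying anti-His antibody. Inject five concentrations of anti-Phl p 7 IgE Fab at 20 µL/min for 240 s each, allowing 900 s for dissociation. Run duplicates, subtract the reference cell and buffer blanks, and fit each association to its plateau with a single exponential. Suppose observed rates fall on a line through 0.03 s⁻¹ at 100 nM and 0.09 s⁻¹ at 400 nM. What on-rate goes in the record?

For a one-to-one interaction, I expect the observed rate to equal the on-rate times concentration plus the off-rate. The slope is 0.06 s⁻¹ divided by 300 nM, or 2 × 10⁵ M⁻¹ s⁻¹, and the intercept is 0.01 s⁻¹. At 100 nM, the 240 s injection covers about seven time constants, so the plateau is real. The 900 s dissociation covers nine, so essentially all the Fab leaves.

I wonder whether Fab binding could loosen the His-tag and strip nanobody from the chip, especially at high concentrations. Ordinary loss from anti-His capture is roughly 10⁻⁴ to 10⁻³ s⁻¹, small beside 0.03 to 0.09 s⁻¹, and the blanks remove much of it. To shift the slope by even a tenth, Fab would need to add something like 0.005 s⁻¹, which would remove more than half the nanobody during one injection. I would then see curves that peak and sag, and finish below baseline. The tag normally sits on a flexible tail at the opposite end from the binding loops, so I have little reason to expect this.

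Could Fab delivery be limiting instead? Each 80 µL injection at 100 nM supplies 8 pmol, against roughly 5 fmol bound for a response of a few hundred RU, so the bulk supply won't run out. Diffusion to the surface is a closer contest. With a rough transport coefficient of 5 × 10⁸ to 10⁹ RU M⁻¹ s⁻¹ and a capacity of 100 to 300 RU, binding demand is about 2 to 12% of transport capacity. That gives only a modest underestimate, and it would take much heavier loading to change the picture.

I would record an on-rate of 2 × 10⁵ M⁻¹ s⁻¹ at 25 °C, with an implied off-rate of 0.01 s⁻¹ and a KD of about 50 nM.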